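Could your benchmark be the unusual sample? Wheat geneticists locate DNA markers by seeing which disappear from lines with shortened chromosomes. One standard line, 1AL6, still holds some markers from its missing segment, possibly relocated elsewhere in the genome, and so points to the wrong positions.

Yeast geneticists meet a related problem with genes that favour their own inheritance by poisoning other spores. A routine stock can gain an antidote, probably through copying between related genes, so a potent gene looks weak. Both stocks contain more than their users bargain for, and the extra shapes the result.

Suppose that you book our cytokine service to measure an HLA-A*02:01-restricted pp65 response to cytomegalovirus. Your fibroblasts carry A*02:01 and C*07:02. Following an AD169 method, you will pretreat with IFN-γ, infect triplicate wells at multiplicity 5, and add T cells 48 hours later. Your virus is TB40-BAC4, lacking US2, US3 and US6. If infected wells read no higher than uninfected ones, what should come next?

Start with the benchmark. AD169, like the wheat line, gives a positive that need not carry over. Like the yeast stock, it can make an inhibitor look weak: its abundant pp65 is probably presented before US11 can intervene. TB40-BAC4 keeps US11, so replacing your reagents might only reproduce the blank.

This response can truly be at background at 48 hours, notwithstanding the pretreatment and deletions. Because outcomes differ among laboratories, we ask you to check. Send undiluted supernatants with uninfected, peptide-loaded and AD169 controls. Also test the infected cells with an HLA-C*07:02-restricted IE-1 clone, giving targets 300 U/mL IFN-γ for 72 hours before infection and washing before co-culture. If this clone and the peptide control respond, poor pp65 presentation is likely. Then vary timing, dose and effectors individually with one stock, including continuous co-culture with engineered T cells, which can yield a signal.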